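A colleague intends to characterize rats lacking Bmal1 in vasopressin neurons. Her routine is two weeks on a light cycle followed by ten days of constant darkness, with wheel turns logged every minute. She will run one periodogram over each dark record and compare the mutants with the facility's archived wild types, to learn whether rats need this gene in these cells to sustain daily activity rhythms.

Ten days could end the experiment just before the interesting part. In one mouse line with this deletion, wheel rhythms become undetectable in most animals after roughly 10 to 20 dark days, although weak rhythms seem to survive under home-cage sensors. Labs differ in what they find, and in rats this is something to check for.

I would extend darkness to at least four weeks and replace the archive with littermates sharing the mutants' assay, prior lighting and schedule. Randomize both genotypes to cages with or without wheels, all carrying motion sensors. Run periodograms on the last seven days and report the fraction rhythmic, confirming that controls pass and mutants run enough to score.

Is this sure to work? No. The schedule is practical but has not been shown to beat others, and one week of data can miss a weak rhythm, so score the last fourteen days too. Matching does remove protocol differences that could pass for genotype effects. I recommend going ahead with the longer, matched design.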